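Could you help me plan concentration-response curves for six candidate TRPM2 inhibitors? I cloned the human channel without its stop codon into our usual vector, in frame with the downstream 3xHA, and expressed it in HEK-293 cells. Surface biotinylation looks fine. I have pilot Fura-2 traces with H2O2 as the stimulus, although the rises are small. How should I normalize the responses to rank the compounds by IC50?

Your channel ends in three HA copies. That tag nearly abolishes human TRPM2's H2O2 response and strongly reduces ADP-ribose currents while allowing surface delivery, so you could be fitting inhibition of background calcium signals. Normalization cannot fix that.

First, mutate in a stop codon immediately after the first HA copy, which largely restores function. Full recovery is unproven, so compare H2O2 responses and ADP-ribose currents with those of untagged and mock-transfected cells. Then collect your curves with the shortened construct, subtract the mock response, normalize to vehicle and fit the IC50 values.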